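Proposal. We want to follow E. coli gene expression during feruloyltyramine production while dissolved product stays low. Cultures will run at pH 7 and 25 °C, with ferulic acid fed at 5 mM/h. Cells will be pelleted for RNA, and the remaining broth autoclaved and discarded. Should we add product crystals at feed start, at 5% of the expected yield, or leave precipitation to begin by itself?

Review. Offering a precipitate ready-made surfaces raises the question of what kind of solid results. Growth divided among numerous particles may keep them all small, and this probably explains why seeded feruloyltyramine broth can block a harvest filter while giving no more product.

That penalty requires a cake through which liquid must flow. Here the cells are spun down and the broth is thrown away, so there is no filter to block. Meanwhile, the established benefit of seeding is exactly what you want. Without it, dissolved product overshoots to 1.4–2 mM, whereas with it you can expect less than about 0.4 mM. Add the crystals at feed start, at the proposed dose.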